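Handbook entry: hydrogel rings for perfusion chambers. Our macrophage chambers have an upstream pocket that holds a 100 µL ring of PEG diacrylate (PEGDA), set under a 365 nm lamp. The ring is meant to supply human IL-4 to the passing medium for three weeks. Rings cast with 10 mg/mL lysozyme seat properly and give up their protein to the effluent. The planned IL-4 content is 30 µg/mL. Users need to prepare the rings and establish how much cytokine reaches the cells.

Effluent readings arise from protein that survives fabrication, leaves the gel and is still recognised by the assay. Curing radicals probably damage or tether a limited amount of protein. Concentrated lysozyme hides that loss, but IL-4 cured in at 30 µg/mL may yield less than a couple of percent. Add the cytokine to finished rings.

1. Dissolve Irgacure 2959 at 0.5% w/v in PBS at 70 °C, in darkness. Cool, then add 10% PEGDA (4 kDa) and 5% 3-sulfopropyl acrylate potassium salt (SPAK). Its negative charge retains positively charged IL-4, which would otherwise mostly leave within days.
2. Cure for ten minutes **without protein**. Exclude oxygen, because it inhibits polymerisation.
3. Wash each ring in 5 mL PBS for five days at 37 °C to clear unreacted material. Check the fit, since rings swell.
4. Sterilise and rinse three times now, so that IL-4 is spared this treatment.
5. Soak each ring in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C. Include a ring-free tube to measure unrelated losses.
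6. Assay the leftover soak and any rinses. Uptake is the mass offered minus the mass recovered, corrected for losses in that tube.
7. Pilot release in 2 mL serum-containing medium. Exchange it fully at 2, 4 and 6 hours, daily through day five, then every two to five days. Sum concentration times collected volume and divide by uptake for the fraction released.
8. Test late samples on cells beside equally concentrated fresh IL-4 and blank-ring medium, because ELISA does not establish activity.
9. Measure effluent at the working flow rate, since flow changes the concentration cells receive. Alter the soak concentration for dose and SPAK for duration.

Support for this procedure comes only from IL-4 in collected culture medium, so step 9 is essential before relying on it under perfusion.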